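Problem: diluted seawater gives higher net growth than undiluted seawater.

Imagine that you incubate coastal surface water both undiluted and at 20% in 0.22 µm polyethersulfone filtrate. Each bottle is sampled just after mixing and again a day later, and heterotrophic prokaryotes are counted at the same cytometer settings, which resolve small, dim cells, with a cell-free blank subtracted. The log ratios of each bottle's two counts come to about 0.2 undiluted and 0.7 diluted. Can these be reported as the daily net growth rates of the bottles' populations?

These rates can be reported as they stand. A false increase with dilution arises when the starting abundance is taken to be the whole-water count multiplied by the dilution. About a tenth of coastal heterotrophic prokaryotes pass this sort of filter, so such an estimate omits the cells added with the diluent, and they later look like growth.

Here, each bottle was counted after mixing. Whatever the diluent contributed is already in the initial count, and the final count measures the same bottle in the same way. The ratio therefore describes the real net change in its population. Adding a carryover allowance would count those cells twice, while subtracting the filtrate would discard cells that were truly present.

Keep the usual calculation, ln(Nₜ/N₀)/t, with the two measured counts and t equal to one day. Average the replicate bottles within each treatment and give their spread as you normally would. Report net growth of about 0.2 per day in the undiluted water and 0.7 per day in the 20% mixture.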